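When a population multiplies under a handicap, members without it gain ground.

In yeast given a CRISPR plasmid with two identical GAL1 promoters, large colonies tend to be badly edited. Recombination between the promoters probably discards the taxing machinery while preserving the marker, letting the failures flourish.

In mammalian cultures edited by polyethylenimine delivery, the proportion of edited cells can slip with time. They probably took up the most toxic reagent, and so divide less than the cells around them.

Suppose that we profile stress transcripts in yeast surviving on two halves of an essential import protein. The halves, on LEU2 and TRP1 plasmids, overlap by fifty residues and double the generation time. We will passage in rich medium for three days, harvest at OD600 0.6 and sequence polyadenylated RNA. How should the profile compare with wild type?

| Case | Handicap | Probable winners |
|---|---|---|
| Yeast editing | Cutting and repair | Promoter recombinants |
| Mammalian editing | Reagent toxicity | Lightly dosed cells |
| Split protein | Slow growth | Cells with a rebuilt gene |

The profile could be misleadingly close to wild type, with real stress responses diluted or missed.

Staying alive requires only the protein's function, and the full-length form can return within one unselected night, probably through the overlap. To see the true profile, keep selection for both markers throughout, using medium without leucine and tryptophan for plates, precultures and final cultures, including the doubly marked control's. Immunoblot each harvest, and sequence only split-strain samples free of detectable full-length protein.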